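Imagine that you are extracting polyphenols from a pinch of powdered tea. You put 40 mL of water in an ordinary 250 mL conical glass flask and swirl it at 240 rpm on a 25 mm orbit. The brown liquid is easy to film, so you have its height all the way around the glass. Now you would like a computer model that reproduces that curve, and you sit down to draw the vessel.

Most of you would put a cone on a quarter torus. Look at where they meet, though. The wall abruptly changes direction, whereas real glass curves smoothly.

You might object that the discrepancy is under a millimetre and displaces hardly any liquid. That is a static argument, and this tea flows across the joint on every revolution. Probably for that reason, the computed crest and tail can fall as much as 15 mm or so short. The tail also grows a false shoulder, level with the joint. You will be tempted to blame contact angle, surface tension or the unresolved water film, but each matters little here.

So let the arc keep turning. If the cone leans α from vertical, the arc needs 90° + α. With corner radius r and greatest inner radius R, it meets the cone at height r(1 + sin α) and radius R − r(1 − cos α). That one change removes most of the error.

We know little about how the penalty varies with speed and fill. To find yours, run both shapes and lay them over your footage.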